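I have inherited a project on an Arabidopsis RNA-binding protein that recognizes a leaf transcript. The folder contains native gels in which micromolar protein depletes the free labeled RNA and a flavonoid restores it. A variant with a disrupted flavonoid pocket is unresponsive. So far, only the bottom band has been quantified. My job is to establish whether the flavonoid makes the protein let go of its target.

The bottom band tells me how much RNA is free, but I need to know where the rest was. It could have been in soluble complexes or in clumps too large to enter the gel. Preventing clumps would look like release, and either action would need the pocket, so the variant settles nothing here.

I will quantify free RNA, discrete complex, wells and smear against the total in an equally loaded RNA-only lane, recording any shortfall as missing. Release should drain the complex. Solubilization should drain the wells or the shortfall. I also want an unrelated RNA of similar length, to see whether it disappears too.

Clear tubes can contain aggregates, so I will compare signal before and after spinning, with and without flavonoid. Heavy losses mean I need less protein or a different buffer.

Then I can run thermophoresis titrations on cleared samples with solvent, saturating flavonoid and a nonbinding analogue. I will accept weakened binding only if Kd rises well beyond replicate scatter and the analogue's shift. An unchanged Kd would still leave regulation through other targets or partners possible in leaves.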